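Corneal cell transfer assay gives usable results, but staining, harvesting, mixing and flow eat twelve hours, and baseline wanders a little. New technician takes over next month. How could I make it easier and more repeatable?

I'd split the work across days by staining the day before, fixing the samples at harvest and running flow the next morning. Since the assay already works, keep the co-culture time and cell ratio as they are.

Recipients can be labeled with CellTrace the day before. If donors get MitoTracker, wash well, rest them attached in dye-free medium for about 24 hours, and wash again at harvest. Freshly stained donors leak dye into recipients, so this may also lower and steady your baseline. Check that your donors stay bright enough. Donors stably expressing mitochondrial GFP would remove both a staining step and dye leakage, but making them takes several weeks, suits lines better than primary cells, and may lower your apparent transfer. I'd leave that until after the handover. If you must run live cells, advance labeling and a 96-well sampler are the best savings.

After harvesting, apply a fixable viability dye, fix in 2% methanol-free formaldehyde for 15 minutes, wash, and store dark at 4 °C. Check your label first: fluorescent proteins, MitoTracker Red CMXRos and Deep Red generally tolerate fixation, whereas MitoTracker Green and TMRM do not. Compare fresh and fixed halves of the same samples over two or three runs, then keep the storage interval constant.

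The wandering baseline most likely reflects small differences in staining or cell condition. Use single-use dye aliquots, and standardize cell number, dye volume, washes and the delay before mixing. Freeze a working bank, and keep to one serum lot, a narrow passage range and the same confluence. Run beads each session to hold the cytometer at the same target intensities. If the beads are steady while the baseline moves, look to the preparation.

Every run should include recipients alone, single-color controls and donors mixed with recipients just before fixation. That last sample shows the background from handling. To measure dye leakage, also culture recipients beneath stained donors in a 0.4 µm insert for the full assay time. Use a saved template with doublet exclusion and a written gating rule, and chart the background so drift is obvious.

For the handover, write a one-page timed checklist with pass limits drawn from good runs on the new schedule. Have the technician watch once, then run alongside you on the same cells, noting everything you do that isn't written down.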